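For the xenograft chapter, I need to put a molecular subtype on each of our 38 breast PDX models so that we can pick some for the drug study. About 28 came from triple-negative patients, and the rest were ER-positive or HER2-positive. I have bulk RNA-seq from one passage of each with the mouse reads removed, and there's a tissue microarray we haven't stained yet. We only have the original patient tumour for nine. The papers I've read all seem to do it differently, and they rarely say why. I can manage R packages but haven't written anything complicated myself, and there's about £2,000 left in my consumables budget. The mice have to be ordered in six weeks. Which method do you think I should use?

I'd use PAM50 on your existing RNA-seq, with centring corrected for your excess of triple-negative models, and check it by staining the array. Default median centring assumes a mixed cohort and would push some of your basal models into other classes.

1. This week, book ER, PR, HER2 and Ki67 staining, adding CK5 if affordable. One array should fit your budget, but get a quote and reserve money for HER2 in situ hybridisation on equivocal cores. Rabbit antibodies reduce mouse background.
2. Meanwhile, run the AIMS package on unlogged, uncentred TPMs with Entrez IDs. It classifies each sample independently, giving you a quick provisional list.
3. Once you have ER results, run PAM50 on log2 expression with subgroup-specific centring, available in the BreastSubtypeR package. Use the models' own ER status, since it can differ from the patient's. If this stalls, AIMS plus staining is defensible.
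4. By week four, shortlist models where both calls and the staining agree, favouring reliable growth. Treat luminal A versus B and normal-like calls cautiously, because you have few luminal models and no human stroma.

I wouldn't spend the money sequencing the nine patient tumours, as it's the models you'll be treating. Do confirm your drug's target and the STR identity in the passage you'll implant.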